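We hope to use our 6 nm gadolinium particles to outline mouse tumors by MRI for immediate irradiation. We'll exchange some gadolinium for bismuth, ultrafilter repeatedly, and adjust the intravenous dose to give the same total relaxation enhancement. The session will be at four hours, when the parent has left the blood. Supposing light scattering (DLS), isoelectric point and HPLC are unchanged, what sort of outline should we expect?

Weaker signal from losing gadolinium is the natural worry, but your dose adjustment allows for that.

Your outline also depends on background washing out, and you're altering an agent close to the largest size that washes out quickly. Near such a boundary, a little extra diameter can cost hours.

With kidneys filtering up to about 6–8 nm, and processing probably discarding your smallest particles, blood may still be bright at four hours. The margin could look blurred or too wide, and you'd irradiate normal tissue containing sensitizer.

You can't predict the parent's picture from unchanged bench results, because they don't establish unchanged clearance. DLS can conceal a 1–2 nm difference, so compare both particles by Taylor dispersion analysis. Then collect new time courses at the adjusted dose, covering 1, 4 and 24 hours and 7 days with at least three mice each. Measure tissue metals directly, as MRI signal also depends on gadolinium per particle. Schedule the session for when blood and surrounding tissue have cleared and the tumor still holds plenty.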